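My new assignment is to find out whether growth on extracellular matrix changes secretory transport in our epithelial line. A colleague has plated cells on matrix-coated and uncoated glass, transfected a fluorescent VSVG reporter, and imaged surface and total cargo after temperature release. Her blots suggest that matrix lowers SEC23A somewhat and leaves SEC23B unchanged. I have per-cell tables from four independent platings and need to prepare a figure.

A partial drop in one paralog could leave enough export capacity for ordinary loads. Any shortage should be clearest where cargo is abundant, so one bar per substrate would probably understate it. My figure needs to show expression level, and the very bright cells have to stay in.

First I will confirm that the images are unsaturated and compute surface over total cargo, both corrected for background. For each plating, the uncoated sample will set the boundaries for both substrates. Its 40th and 80th percentiles of total fluorescence seem reasonable, and I am fixing them now.

I will then plot R, the matrix median over the uncoated median, separately for low, medium and high expressers. High is my primary comparison. Testing log R(high) − log R(low) against zero across platings will tell me whether load matters.

I have little to go on for this cell line, so I will also shift the cutoffs and check that expression within classes is comparable. Even a clear effect in bright cells would leave open whether matrix slows endogenous proteins.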